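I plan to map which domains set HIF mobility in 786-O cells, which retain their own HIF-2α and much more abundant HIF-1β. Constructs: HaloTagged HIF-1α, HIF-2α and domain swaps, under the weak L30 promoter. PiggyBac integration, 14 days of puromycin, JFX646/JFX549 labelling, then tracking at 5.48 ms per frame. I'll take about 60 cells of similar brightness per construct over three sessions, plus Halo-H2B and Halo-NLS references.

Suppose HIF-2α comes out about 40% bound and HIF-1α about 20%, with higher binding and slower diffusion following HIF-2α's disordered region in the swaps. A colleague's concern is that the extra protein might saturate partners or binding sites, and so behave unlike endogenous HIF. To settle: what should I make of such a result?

I should take this result as good evidence that the disordered region largely sets the difference in chromatin binding and mobility between the two isoforms in 786-O cells. HIF-2α spends about twice as much of its time bound, and its disordered region carries that behaviour with it into the other protein.

For saturation to explain the pattern, the constructs with low binding would need to be much more abundant than the others, or all would need to be so abundant that partner supply dictated their behaviour. Neither is likely here. L30 is a weak promoter, so the added protein should be modest, and HIF-1β is in large excess over the endogenous α subunit, leaving room for more dimers. I am also comparing cells of similar brightness, with the same tag and labelling, so each construct places about the same load on the same background of endogenous HIF-2α.

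The direction of the effect helps too. Running out of partners or sites would leave surplus molecules diffusing freely, lowering bound fractions and tending to compress the differences between constructs. It gives no ready reason why, at matched expression, higher binding and slower diffusion should follow one particular region through the swaps. My colleague's concern therefore does not change the interpretation.

I will report bound fractions and the diffusion coefficients of the mobile population for each construct, with variation across cells and the three sessions. Halo-H2B shows what a mostly bound protein looks like in this setup, and Halo-NLS gives the floor for apparent binding. The 40% and 20% figures describe the tagged proteins under these imaging conditions, and the domain assignment rests on the comparison between them and the swaps. The experiment can go ahead as designed.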